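A pharmacologist would naturally assume that fixing a rat's eye in formalin washes out the drug to be measured. In pigmented eyes, however, brief fixation can lose surprisingly little, and it makes the layers easier to separate. The reason for the retention is unsettled, and albino eyes fare worse.

An immunologist might similarly expect nothing on a protein blot probed with antibodies against a sugar-bearing lipid. Yet leukaemia extracts can give many bands, probably because proteins carry similar sugars, and protein-bound acetylated sugars endure the blotting procedure. Both people would underestimate what is still measurable after processing.

**Exercise**

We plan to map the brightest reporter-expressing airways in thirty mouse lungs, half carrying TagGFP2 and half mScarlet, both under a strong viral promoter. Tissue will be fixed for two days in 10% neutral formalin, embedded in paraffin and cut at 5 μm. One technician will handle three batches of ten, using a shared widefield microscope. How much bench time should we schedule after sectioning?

**Solution**

The timetable depends on whether a signal must be rebuilt after a damaging treatment. Often it needn't be, since detection requires only that enough of one feature persists. Fluorescent reporter is the counterpart of the retained drug and the intact sugar, though no common mechanism is implied. Presuming it gone commits us to two days of immunostaining per batch, possibly for the same map.

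At high expression, both reporters can remain directly visible after this processing. Allow about an hour per batch, plus microscope time, to dewax, rehydrate and mount in aqueous antifade with DAPI. Leave out heat retrieval, which may destroy the remaining fluorescence, and include reporter-negative lung.

Success is uneven between laboratories, so schedule one two-day pilot first, comparing native and immunostained adjacent sections from a known positive for each reporter. If the distributions match, adopt the short timetable, reserving spare sections and one staining run for weak, blank or uncertain samples.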